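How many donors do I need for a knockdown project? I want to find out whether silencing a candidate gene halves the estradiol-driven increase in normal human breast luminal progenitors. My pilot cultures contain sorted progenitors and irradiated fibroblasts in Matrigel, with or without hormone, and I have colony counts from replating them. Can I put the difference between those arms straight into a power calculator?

Re-estimate that difference first. Fibroblasts raise progenitor frequency themselves and can hide most of a roughly twofold estradiol response, distorting your power calculation. Seed 50,000 progenitors alone per well of a 96-well plate, where they generally persist. Evidence is limited and labs disagree, so check against feeder wells at equal epithelial density. Confirm responsiveness with PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps on treatment day seven. PGR usually rises, but do not exclude donors solely for flat PGR and TFF1.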